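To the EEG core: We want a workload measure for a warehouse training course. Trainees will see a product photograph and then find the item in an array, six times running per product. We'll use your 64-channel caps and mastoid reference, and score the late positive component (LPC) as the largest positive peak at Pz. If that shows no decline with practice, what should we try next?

Before recruiting more trainees, consider that your score assumes the shape and location of the response in advance. When a stimulus evokes something else, a peak finder still returns a number, and more data won't make it meaningful.

A declining LPC is what simple shapes produce. Object photographs can fill the same period with a frontocentral negative slow wave, and nobody yet knows why. It subsides with repetition, so Pz may show little while sites further forward drift upward. Read as an LPC, that would make a useful course look ineffective or increasingly taxing.

Your next step should be to find out which wave you have. Pool the repetitions, plot Fz, Cz and Pz, and map 475–700 ms. If there is a lasting frontocentral negativity, replace the peak with the signed mean at Cz, where a rise means a smaller component. Give the N2 (200–250 ms) and N400 (350–450 ms) their own scores. The slow wave isn't an established pure measure of workload, so check any such claim against search speed and accuracy.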